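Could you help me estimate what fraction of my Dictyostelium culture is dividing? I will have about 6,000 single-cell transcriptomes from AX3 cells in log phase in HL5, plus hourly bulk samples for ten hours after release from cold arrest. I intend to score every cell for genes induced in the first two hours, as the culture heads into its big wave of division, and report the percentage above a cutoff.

Such a series arises as rewarmed cells divide within 2–3 h, then again, less synchronously, near 8 h. The cytokinesis markers of freely growing AX3 cells are enriched for genes peaking at 5–7 h, so your early signature could miscount the cells you want.

Plot your cluster markers, known mitotic genes and ribosomal protein genes alongside division counts. A similar rise in cytokinesis markers before both waves would make your early window usable too. If they climb mainly before the second, with ribosomal genes peaking near the first, score cells on genes significantly higher at 5–7 h than at 3 h, the growth reference. Leave out 0–2 h, accepting that this may lose some real M/S genes.

How accurately this score classifies cells is still unknown, so test it and set its cutoff on cells staged with a PCNA reporter and time since division. The window also covers more than mitosis itself. Provided the plot and staging support it, use the later signature and report your percentage as the inferred late-G2/M/S fraction.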